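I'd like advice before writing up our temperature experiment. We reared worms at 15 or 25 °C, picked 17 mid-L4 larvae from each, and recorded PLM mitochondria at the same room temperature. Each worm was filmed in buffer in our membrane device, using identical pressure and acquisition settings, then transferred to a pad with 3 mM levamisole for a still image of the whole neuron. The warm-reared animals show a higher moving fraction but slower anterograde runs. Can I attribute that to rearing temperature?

Yes, provided the differences hold up statistically. More movers with slower outward runs would be worrying if one group had been exposed to levamisole during filming. At 3 mM, it can roughly double the moving fraction in these cells and trim anterograde speed by about a quarter, and holding the worm under a membrane does not prevent the doubling. Your animals met the drug only after their movies were finished, so it cannot have affected those measurements.

Go ahead with the usual analysis. Score the same stretch of axon with one movement threshold, checking that jitter falls below it and that faint mitochondria are equally visible in both groups. For each worm, calculate the number moving over the total, along with mean speed in each direction. Compare the rearing temperatures using two-sample tests on those per-worm values, correcting for the number of comparisons.

Present fraction and speed as separate outcomes with confidence intervals. In your methods, state that filming preceded the transfer to pads. You need no additional immobilization controls.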